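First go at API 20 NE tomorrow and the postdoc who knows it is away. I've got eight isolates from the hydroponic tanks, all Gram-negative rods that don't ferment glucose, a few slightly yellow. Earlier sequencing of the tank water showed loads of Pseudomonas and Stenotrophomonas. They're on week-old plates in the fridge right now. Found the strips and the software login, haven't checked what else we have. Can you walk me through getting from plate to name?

Streak single colonies onto tryptic soy agar today and grow them at 28 to 30°C, because you need fresh, pure cultures. Check you have 0.85% saline, API AUX Medium, mineral oil, NIT 1, NIT 2, JAMES, zinc dust, oxidase reagent and a 0.5 McFarland standard.

Tomorrow, do oxidase first, since it counts as test 21. Use a plastic loop and time it strictly. Stenotrophomonas is usually negative but can read positive depending on the strain and reagent brand, so try doubtful results, and positives from the yellow isolates, both ways in the software. If the name changes, recheck oxidase with another brand, keeping the positive if both agree.

Add 5 mL water to the tray and make a 0.5 McFarland suspension in 2 mL saline. Fill only the tubes from NO3 to PNPG. Mix 200 µL of suspension into AUX Medium, then fill tubes and cupules level from assimilation GLU to PAC. Cover the underlined GLU, ADH and URE with oil. Incubate at 29°C for 24 hours.

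Add JAMES to TRP, where immediate pink is positive. Add both NIT reagents to NO3, where red after five minutes is positive. If colourless, add zinc and wait five minutes: red now means negative, colourless positive. Score cloudy assimilation cupules positive, read the rest against the insert, and enter the seven-digit profile in APIweb.

For weak identifications, remove the NO3 and TRP reagents, cover both with oil and reread at 48 hours, keeping the first three results. Unresolved isolates need MALDI-TOF or 16S sequencing.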